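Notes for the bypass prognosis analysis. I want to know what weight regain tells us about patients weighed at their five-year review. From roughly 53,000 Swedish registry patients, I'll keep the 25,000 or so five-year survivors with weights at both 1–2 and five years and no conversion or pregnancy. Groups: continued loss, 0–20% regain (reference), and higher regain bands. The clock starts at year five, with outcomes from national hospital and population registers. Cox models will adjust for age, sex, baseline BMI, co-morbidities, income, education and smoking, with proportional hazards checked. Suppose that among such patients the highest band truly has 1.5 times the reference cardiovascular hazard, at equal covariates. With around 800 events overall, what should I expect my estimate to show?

Your most drastic step is the filter from 53,000 patients to 25,000, which selects for survival and attendance as well as complete data. People who regain heavily may well skip their review. That would matter if you were describing everyone who had surgery, but your question and your supposed true effect concern eligible patients weighed at five years. Starting the clock then avoids immortal time, and the national registers keep capturing events even if patients stop attending.

Banding also does more than sort people. Regain is calculated from imperfect weights, and the 1–2 year value may miss the true nadir, so some patients cross boundaries. However, an error of a kilogram or two against a typical loss of roughly 35–40 kg moves regain by only several percentage points. That mostly swaps neighbours, whereas substantial dilution would need considerable mixing between the highest and reference bands. Keeping continued loss separate also protects your reference from people losing weight through illness.

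Finally, splitting the cohort divides your events, so precision depends on the two bands being compared. As a rough illustration, 120 events in the highest band and 350 in the reference give a standard error of about 0.11 for the log hazard ratio, against a true log effect of 0.41. With only 50 events in the highest band, it would be about 0.15. That band would need to be quite sparse before missing the association became the likelier outcome.

You should expect an estimate near 1.5, with a 95% interval of roughly 1.2–1.85, or about 1.1–2.0 if the highest band is small. Nothing in this design should materially push it away from the value you have supposed. Report it as prognostic: among eligible patients weighed at five years, high regain marks about 50% greater subsequent cardiovascular hazard at equal covariates. It does not tell you how much preventing regain would reduce that hazard.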